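It is tempting to read a high antibody-coating score as proof that a gut bacterium is strongly targeted. But the score compares sequenced coated and uncoated fractions, and can shift with their imbalance in sequencing depth, possibly through error filtering. Groups can thus differ on a score through an input that nobody intended to compare.

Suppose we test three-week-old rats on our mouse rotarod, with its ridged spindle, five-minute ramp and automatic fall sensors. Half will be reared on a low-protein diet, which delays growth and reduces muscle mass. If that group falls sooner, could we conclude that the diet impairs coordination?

This score may have an unintended input too, and whichever group has more of it will rank higher. Fall time corresponds to the coating score, and hanging on to sequencing depth. Mice gain time by riding around with the rod. If young rats do, better-muscled controls could look better coordinated without walking any longer. That is only a suspicion in rats, but clinging can be watched and timed directly.

1. Film the trials. If rotations almost never occur, use fall times.
2. Otherwise, note the first full passive rotation and keep timing, since stopping could erase a real difference.
3. Count rotations until the fall or 300 seconds.
4. Suggest impaired coordination only if walking time is shorter. If the groups separate afterward, report reduced ability or motivation to hold on.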